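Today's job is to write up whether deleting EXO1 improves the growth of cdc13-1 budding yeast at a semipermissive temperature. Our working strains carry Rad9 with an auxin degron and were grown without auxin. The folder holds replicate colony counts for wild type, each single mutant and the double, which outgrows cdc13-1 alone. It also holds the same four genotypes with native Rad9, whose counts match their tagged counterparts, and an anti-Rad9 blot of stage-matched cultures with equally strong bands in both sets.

Data like these arise when a lab builds its mutants in a strain prepared for future depletion experiments, and the degron comes along unused. That becomes a problem if the tag alone lowers the protein. With less Rad9, ordinary cells could look fine while cdc13-1 cells slipped past their checkpoint arrest, and I might attribute their growth to losing Exo1. Having the tag throughout would not protect the comparison.

Here, though, Rad9 is equally abundant with and without the tag, as judged by an antibody that sees both forms. The mutants also behave alike in the two sets, which matters more than a healthy wild type would. The tag is neutral for this assay, and I need no further strains.

I will express each culture's colony count at the test temperature as a fraction of its count at the permissive temperature. The effect of the deletion is the double mutant's mean fraction minus that of cdc13-1 alone, with uncertainty taken from independent cultures. I will write it up as suppression by loss of EXO1.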